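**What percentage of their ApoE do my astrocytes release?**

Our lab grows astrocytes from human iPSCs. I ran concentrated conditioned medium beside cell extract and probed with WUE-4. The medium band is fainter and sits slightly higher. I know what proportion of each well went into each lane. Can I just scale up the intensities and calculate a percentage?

**Accepted answer**

Sialylated ApoE gives less WUE-4 signal, even when denatured, and released ApoE can carry much more sialic acid than cellular ApoE. Scaling alone could understate your percentage.

Halve both samples before adding SDS. Incubate one half with neuraminidase and the other with buffer for an hour at 37°C, then blot them together. Once further digestion adds no signal, calculate 100 × M / (M + C) from digested medium and cell signals scaled to the whole well. This bias is known from liver cultures, so compare your digested and mock lanes to test it in astrocytes.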